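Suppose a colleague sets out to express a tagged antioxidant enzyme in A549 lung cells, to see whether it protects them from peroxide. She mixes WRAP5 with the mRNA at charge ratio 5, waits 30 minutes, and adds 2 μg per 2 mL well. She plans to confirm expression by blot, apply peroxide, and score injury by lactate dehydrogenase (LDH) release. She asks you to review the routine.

Delivery itself could injure her cells. In HeLa, this dose of fresh particles releases roughly 20% or more of the LDH, while particles stored mixed for 30 days at 4 °C release very little and still express. For A549, she should check release without peroxide, starting at 1 μg. If she needs more enzyme, she should compare aged 2 μg with both fresh doses on one plate. Unless fresh 2 μg is nontoxic, or two aged batches are nontoxic and outexpress fresh 1 μg, she should use fresh 1 μg once it reads below 20%.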